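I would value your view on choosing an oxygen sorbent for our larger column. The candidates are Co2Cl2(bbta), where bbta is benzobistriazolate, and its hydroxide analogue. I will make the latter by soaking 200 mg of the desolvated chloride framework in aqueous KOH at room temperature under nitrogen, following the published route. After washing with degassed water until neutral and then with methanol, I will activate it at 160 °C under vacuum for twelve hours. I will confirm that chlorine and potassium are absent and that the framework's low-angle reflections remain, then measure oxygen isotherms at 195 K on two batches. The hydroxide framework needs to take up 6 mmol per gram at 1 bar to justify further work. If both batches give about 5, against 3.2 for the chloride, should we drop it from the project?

Your target leaves little room for imperfect material. The hydroxide framework weighs about 310 grams per mole with two cobalts, so one oxygen per cobalt gives roughly 6.5 mmol per gram, before any physisorption. If a sample capable of 6 contained just one sixth inactive mass, you would measure 5. Agreement between two batches would not reveal that, because the same procedure can reproduce the same defect.

Your checks do exclude unexchanged chloride and trapped potassium salts. Working under nitrogen with degassed water makes premature oxidation less likely, and twelve hours under vacuum at 160 °C should remove most coordinated solvent. Methanol could also replace some bridging hydroxide with methoxide, which drying would not reverse, although even complete replacement adds only about 9% to the mass.

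The KOH worries me more. Besides exchanging chloride, strong aqueous base can pull cobalt away from the linker and precipitate cobalt hydroxide, though results with this framework are mixed from lab to lab. The liberated linker would leave in the washes, while the insoluble cobalt would stay in your powder. That residue contains neither chlorine nor potassium and may diffract poorly. The surviving crystals would still give their low-angle reflections, which show that some framework remains without telling you how much. A published route makes wholesale destruction unlikely, but a modest loss would be enough here.

In that case you would be dividing the oxygen taken up by good framework by the mass of framework plus residue. The sample could comfortably beat the chloride and still miss your threshold, just as in the result you describe. I cannot tell whether this has happened, and 5 may be the true capacity.

I would not drop it yet. On the existing batches, measure nitrogen pore volume at 77 K against the value expected from the structure, and obtain cobalt, carbon and nitrogen analyses. Low porosity with excess cobalt would justify a gentler exchange. If both match the intact framework, accept the 5 and drop it.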